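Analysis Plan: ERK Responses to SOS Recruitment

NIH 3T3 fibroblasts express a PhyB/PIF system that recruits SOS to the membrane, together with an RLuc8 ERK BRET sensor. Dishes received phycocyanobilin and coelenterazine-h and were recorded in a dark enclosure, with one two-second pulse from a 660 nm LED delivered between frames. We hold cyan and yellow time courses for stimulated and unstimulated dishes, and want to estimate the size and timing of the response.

The yellow/cyan ratio can mislead when stimulation includes light near 440 nm, which temporarily dims RLuc8 with coelenterazine-h and produces a rise resembling activation. Our only stimulus is at 660 nm, far from that region and from the substrate's absorption band. We will therefore keep the stimulus and use the standard ratio analysis, including the earliest frames after the pulse.

For each cell, we will subtract background from both channels and divide yellow by cyan to obtain R. The response will be R/R₀ − 1, where R₀ is that cell's mean ratio before stimulation. Cells will be averaged within dishes, and the time course of unstimulated dishes from the same day will be subtracted to account for drift.

From each resulting curve, we will extract the peak amplitude and the time to half of that peak. Both will be reported with 95% confidence intervals, treating independent experimental days as replicates. A reproducible increase over unstimulated dishes will be interpreted as ERK activation following SOS recruitment.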